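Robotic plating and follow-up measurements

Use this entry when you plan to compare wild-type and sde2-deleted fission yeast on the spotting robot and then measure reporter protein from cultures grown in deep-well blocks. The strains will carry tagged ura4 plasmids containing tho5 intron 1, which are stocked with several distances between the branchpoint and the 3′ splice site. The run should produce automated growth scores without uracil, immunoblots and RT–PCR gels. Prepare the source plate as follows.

1. Array the spacing series in both strains, so that each assay can have its own reporter.
2. Take growth scores from the weak reporter, about 30 nucleotides, which separates the strains without uracil.
3. Inoculate blot cultures from the intermediate reporter, about 21 nucleotides. Both strains grow with it, but their protein levels differ more clearly. Picking the wells with the best growth contrast can leave even wild type with barely a band.
4. Start RT–PCR from those intermediate cultures too, since spliced RNA follows the same trend as protein.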